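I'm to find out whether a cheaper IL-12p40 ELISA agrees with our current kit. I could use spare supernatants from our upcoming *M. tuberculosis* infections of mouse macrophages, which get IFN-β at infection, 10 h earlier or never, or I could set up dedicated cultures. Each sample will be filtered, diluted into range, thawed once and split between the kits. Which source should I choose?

Freeze-thaw damage won't favour either kit, since both share one thaw.

The spare samples do mix schedules, and cells that meet one signal well before another can respond differently from cells that meet both together. Here, IFN-β at infection lowers p40, whereas an 8–12 h lead raises it despite extra IL-10, probably through priming. Pooling those wells to estimate interferon's effect could cancel a fall against a rise.

But my comparison is between two halves of one supernatant. Whichever way the cells respond, both kits receive the same concentration, so the reversal can't create or conceal a disagreement. I'll take the spare supernatants from all three groups and plot each pair's ratio against its mean, as usual.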